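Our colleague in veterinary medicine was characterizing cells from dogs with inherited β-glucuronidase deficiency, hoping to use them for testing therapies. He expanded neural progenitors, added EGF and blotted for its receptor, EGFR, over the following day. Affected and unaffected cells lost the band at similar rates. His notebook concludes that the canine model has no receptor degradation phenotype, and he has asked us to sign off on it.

Differentiate the cells into neurons and test a second receptor with a different entry route before signing. Storage disease can spare both progenitors and EGFR while impairing neuronal degradation of the raft-dependent coxsackievirus and adenovirus receptor (CAR).

He should stimulate separate wells with EGF or recombinant canine adenovirus type 2 fiber knob, then compare each receptor's actin-normalized loss in unaffected, affected and enzyme-treated neurons. The pattern rests on limited human cell evidence, so this will check whether dogs share it. His present blots establish only that progenitors degrade EGFR normally.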